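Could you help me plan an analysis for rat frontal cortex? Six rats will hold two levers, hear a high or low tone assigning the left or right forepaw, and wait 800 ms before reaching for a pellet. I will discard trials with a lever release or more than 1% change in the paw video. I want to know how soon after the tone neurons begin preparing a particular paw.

Most people would start by comparing left and right trials and calling the first difference preparation. But passing a stillness threshold doesn't guarantee stillness. In macaque grasping, accepted trials can hold enough motion to give away the instructed hand. That knowledge rests on a single monkey, whose brief post-cue hand tuning may or may not come from the movements.

Save continuous traces of both paws, measured against a pre-tone reference. Then do the step that matters most: for each rat separately, train a cross-validated linear classifier to predict the instruction from motion in accepted trials, across both tone and delay. Rerun it with shuffled labels. If the real labels reliably win, you have a possible confound. Look at whether rats with uninformative motion show the same tuning.

In flagged rats, select left and right trials with closely matching motion and compare their firing. Repeat with random subsets of the same size, so that lost power isn't mistaken for a lost effect.

To summarize what the rats share, run demixed principal component analysis on the pool and on each rat. Rebuild activity from pooled components correlating at least 0.6 with a component in every rat. In macaques, this largely strips out the animal-specific transient for about 5% of the variance. It also builds in some agreement, and it can't tell you where the discarded signal came from.

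Is this sure to work? No. Whether the effect carries over to rats or your tracker is unknown, decoding only detects a problem, and matching can balance only what the camera sees.

So decide rat by rat. If motion decodes no better than shuffles, report the latency as usual. Otherwise, set aside as movement-linked any tuning that disappears only under matching, and report the onset of what survives as that of a candidate cue or selection signal.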